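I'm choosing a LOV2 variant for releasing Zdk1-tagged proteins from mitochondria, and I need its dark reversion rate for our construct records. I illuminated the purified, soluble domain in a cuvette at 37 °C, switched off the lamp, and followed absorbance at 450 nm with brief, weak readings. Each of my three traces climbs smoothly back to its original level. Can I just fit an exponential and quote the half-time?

Yes. Fit each trace to A(t) = A_end − B·exp(−kt), leaving all three parameters free. Check the residuals, then report ln(2)/k with its spread, the buffer and the temperature.

Trouble arises when that number is used to predict cargo recapture in cells, where TOM20-LOV2 anchors can aggregate and leave cargo in the cytosol after LOV2 has reverted. Your cuvette contains soluble LOV2 with no anchor or cargo, and absorbance reports the reversion directly. The ordinary fit answers your question, so record the result as the domain's dark reversion half-time.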